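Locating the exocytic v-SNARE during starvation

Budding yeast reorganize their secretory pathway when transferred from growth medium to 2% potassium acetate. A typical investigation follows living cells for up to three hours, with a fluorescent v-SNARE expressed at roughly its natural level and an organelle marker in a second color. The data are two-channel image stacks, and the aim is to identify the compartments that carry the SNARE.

The result depends chiefly on which paralog is tagged. Snc1 is the customary reporter, but its familiar bright bud pattern largely reflects overexpression. At low levels it is diffuse in almost all starved cells, falsely suggesting that few membranes carry a v-SNARE. Snc2 remains conspicuous on the remodeled trans-Golgi network. It should be fused to one N-terminal GFP and expressed at its own locus from the SED5 promoter.

The organelle marker should be an integral membrane protein, such as Drs2-3xmCherry or N-terminally tagged Tlg2. Starvation lowers Golgi PI4P and displaces clathrin and PI4P sensors, so no peripheral marker should be trusted without validation.

Cells are examined during growth and then early and late in starvation, when several small puncta give way to about two larger ones. The proportion of cells with foci is scored in each channel before overlap is measured. Because overlap fluctuates, whole-cell stacks are recorded about every ten seconds.

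Support for this choice is limited to one strain background and medium. Under other stresses or promoters, both paralogs should be tagged identically and compared.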